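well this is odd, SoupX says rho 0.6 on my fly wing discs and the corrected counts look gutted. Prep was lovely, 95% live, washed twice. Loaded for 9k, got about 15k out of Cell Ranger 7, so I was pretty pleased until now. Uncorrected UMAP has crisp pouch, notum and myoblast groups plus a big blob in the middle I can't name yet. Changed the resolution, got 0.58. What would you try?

I'd check the cell calling first. Cell Ranger 7 can overcall, and getting 15k when you aimed for 9k suggests that the blob is mostly empty droplets. These are nearly pure soup, so they can inflate rho severalfold at any clustering resolution.

Locate the blob's barcodes on the barcode rank plot and a histogram of log UMIs, and check their markers.

- If they form a low peak, lack their own markers and resemble the soup profile, rerun Cell Ranger with --force-cells modestly above expected recovery, starting around 11,000. Raise it if the low peak vanishes, since you may be cutting real cells. Remove the rest of that peak with a UMI threshold at the trough. Then recluster and rerun SoupX, keeping the full raw matrix as the droplet input, and check that rho is stable at nearby cell counts.
- If they have high mitochondrial fractions and few genes, filter them as damaged cells and re-estimate.
- If they have healthy counts and distinct markers, keep them. The automatic estimate may be struggling because disc epithelial cells share so many genes. Estimate rho manually from myoblast genes such as twi and Him in clearly epithelial clusters, provided those genes are well represented in the soup.

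After a clean prep, I'd expect something around 0.1 or lower. If the estimate stays high while myoblast markers barely appear in uncorrected pouch cells, set 0.05 to 0.1 with setContaminationFraction and check that nub in the pouch and twi in myoblasts survive. With groups that crisp, uncorrected counts are also fine for annotation.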